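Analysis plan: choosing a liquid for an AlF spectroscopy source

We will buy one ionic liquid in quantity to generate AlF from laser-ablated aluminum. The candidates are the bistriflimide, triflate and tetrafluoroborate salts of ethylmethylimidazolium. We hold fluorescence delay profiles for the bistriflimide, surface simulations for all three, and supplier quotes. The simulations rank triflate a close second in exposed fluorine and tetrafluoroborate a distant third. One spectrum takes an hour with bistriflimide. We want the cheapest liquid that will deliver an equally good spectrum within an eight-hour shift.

AlF yields from ablated aluminum can differ more than tenfold between anions whose fluorine is about equally exposed. A purchase based on the simulations would therefore accept triflate, which is a weak producer, and might reject tetrafluoroborate, which is about as productive as bistriflimide. A modest correction for chemistry would not repair that ranking, so the decision will rest on each anion's measured response.

1. We will assign provisional signal ratios r, relative to bistriflimide, of 0.07–0.10 for triflate and 0.9–1.3 for tetrafluoroborate. Any additional anion will need a pilot able to detect a signal more than tenfold below its exposure prediction.

2. We will calculate time per spectrum as one hour multiplied by 1/r if signal shot noise dominates, or by 1/r² if background dominates. Triflate then needs about 10–14 hours or 100–200 hours, and misses the limit either way. Tetrafluoroborate needs about an hour. Counts taken on and off resonance will show which noise regime applies.

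3. Because the provisional ratios come from a single apparatus, we will measure small samples before ordering. Triflate will start at high fluence, about 42 J/cm² at 532 nm, since it may be unquantifiable at low fluence. We will also confirm the reference time at that setting.

4. Each candidate will alternate with bistriflimide at identical fluence. We will integrate background-subtracted signals over ablation–probe delay, cutting off before wall-scattered AlF returns. The ratio of the integrals will replace the provisional r.

5. An unexpectedly low yield will be checked with liquid from another supplier, verified by proton and fluorine NMR, so that a bad bottle does not eliminate a good candidate.

6. We will recalculate the times and buy the cheapest liquid that fits within eight hours. We expect the choice to lie between tetrafluoroborate and bistriflimide.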